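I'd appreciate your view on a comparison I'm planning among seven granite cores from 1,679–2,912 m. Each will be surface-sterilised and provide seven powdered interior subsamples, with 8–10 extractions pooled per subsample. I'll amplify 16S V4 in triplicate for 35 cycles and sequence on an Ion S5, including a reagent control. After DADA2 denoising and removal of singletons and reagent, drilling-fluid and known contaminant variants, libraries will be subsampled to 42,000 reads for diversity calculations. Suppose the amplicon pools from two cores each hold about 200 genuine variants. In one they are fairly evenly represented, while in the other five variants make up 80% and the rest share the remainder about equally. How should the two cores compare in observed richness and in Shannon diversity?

If this comparison came out wrong despite clean controls, I would first suspect missed rare variants, since a reagent blank says nothing about sequencing depth. However, the 195 minor variants in your uneven core share 20% of 42,000 reads, giving about 43 reads each. They would need to be roughly tenfold rarer before sampling and singleton removal caused appreciable losses. The even core gives about 210 reads per variant, so depth is ample for both.

I would next suspect errors in the variant list. Ion Torrent homopolymer errors can survive denoising, and contaminant filtering can remove real taxa. With suitable DADA2 settings, these should shift counts modestly, far short of erasing the evenness contrast. Low biomass and 35 cycles could distort how the pools represent the rock, but your supposition already specifies what the pools contain.

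You should see about the same observed richness, close to 200 in each core, and much higher Shannon diversity in the even one. Using natural logarithms, expect about 5.3 for the even core and about 2.8 for the uneven one, assuming its five dominant variants are similarly abundant. Those values correspond to roughly 200 and 17 equally common variants.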